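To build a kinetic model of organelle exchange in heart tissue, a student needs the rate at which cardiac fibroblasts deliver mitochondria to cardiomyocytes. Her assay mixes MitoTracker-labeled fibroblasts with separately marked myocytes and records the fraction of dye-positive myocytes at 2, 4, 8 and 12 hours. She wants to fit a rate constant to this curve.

Myocytes turn positive by receiving mitochondria or by absorbing dye that donors release even after rinsing. Both accumulate with time, so the fitted rate combines transfer and leakage, and this curve cannot separate them. Leakage must therefore subside before time zero. Stain the fibroblasts the previous day, wash five times, rest them attached in dye-free medium for about 24 hours, and wash twice more at harvest. Because support for that duration is narrow, fit only after checking that filtered medium conditioned by rested donors for 12 hours leaves myocytes at unstained-control fluorescence.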